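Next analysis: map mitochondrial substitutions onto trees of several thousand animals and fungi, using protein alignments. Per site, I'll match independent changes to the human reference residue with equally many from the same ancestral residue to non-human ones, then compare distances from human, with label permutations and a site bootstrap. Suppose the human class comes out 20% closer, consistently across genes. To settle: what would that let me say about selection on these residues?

Matching by site and ancestral residue removes differences in site rate and taxon sampling. With constant substitution preferences, the two classes should lie equally far from humans, provided changes on the human lineage itself are excluded.

Matching amino acids does not match codons, however. Human relatives might use codons that mutate more readily to the human residue, and differences in base composition or genetic code could act similarly across all genes. For a rough scale, if control events divide equally between distances of one and three, a 20% reduction requires a 70:30 split, more than doubling the odds. Individual amino acid pairs could show that much bias. However, many common replacements are equally accessible from synonymous codons, and the remaining biases favour the human residue at some sites and oppose it at others. A contribution is plausible, but explaining the entire pooled effect is less likely. Comparing identical replacements at sites where the product is or is not the human residue would estimate that contribution.

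The likeliest reading is therefore that site-specific selection changes across the tree, with human residues, on average, relatively better tolerated or favoured in closer relatives. This would not establish positive selection in humans, identify epistasis as the cause, or imply a 20% fitness advantage.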